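Can a T cell kill a tumour cell without multiplying in response? My reading says it can, possibly because division needs stimulation that tumours supply poorly. Screens based on multiplication therefore discard useful killers. More generally, a test that depends on an optional accompaniment will miss whatever occurs without it.

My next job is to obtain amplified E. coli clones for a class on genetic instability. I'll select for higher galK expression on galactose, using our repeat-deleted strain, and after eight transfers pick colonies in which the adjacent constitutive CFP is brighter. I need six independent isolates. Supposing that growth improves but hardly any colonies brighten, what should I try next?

I'd be tempted to blame promoter mutations and start again. But my screen also relies on an optional accompaniment. Gaining galK copies is the killing, and gaining CFP copies is the multiplication. Since only galK helps on galactose, the isolates I need could be among my rejects.

Removing the repeat leaves rarer, repeat-independent duplications, which can still outrun promoter mutations and stop short of the very next gene. A bright colony is a good candidate, but an ordinary one isn't necessarily single-copy. I'll keep the fast growers on galactose so that any arrays persist, then measure galK itself by qPCR against a distant single-copy locus. I'll keep clones above the range of ancestral replicates and confirm their duplications by sequencing the junctions.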